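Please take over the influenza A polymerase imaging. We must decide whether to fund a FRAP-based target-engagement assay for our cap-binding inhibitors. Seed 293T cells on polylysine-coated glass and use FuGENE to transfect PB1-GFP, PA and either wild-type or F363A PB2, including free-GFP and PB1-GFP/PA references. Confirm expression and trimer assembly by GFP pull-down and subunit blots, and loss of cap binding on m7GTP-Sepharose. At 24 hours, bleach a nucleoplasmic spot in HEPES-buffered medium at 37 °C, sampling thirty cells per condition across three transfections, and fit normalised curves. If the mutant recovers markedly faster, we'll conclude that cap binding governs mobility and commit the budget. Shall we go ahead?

Recovery after bleaching will reflect cap binding only if a substantial fraction of polymerase is held on slowly moving capped RNA. A free trimer of roughly 280 kDa should refill a micrometre-scale spot within about a second. Losing PB2 would speed simple diffusion by only about 15 per cent, so a marked difference would imply altered binding or aggregation. The pull-down and dimer reference reasonably address failed assembly.

The difficulty is identifying which interaction has changed. These cells contain no viral RNA, and polymerase without its promoter binds caps relatively poorly. With affinity in the micromolar range or weaker, a cap contact would last roughly milliseconds to a second. Perhaps a hundred thousand nascent transcripts in a picolitre nucleus supply only about 0.2 µM of tethered caps, many occupied by the host cap-binding complex, while overexpressed polymerase could approach a million copies. On these rough figures, caps seem too scarce and too weakly bound to restrain most of the fluorescent protein. Slow recovery could more readily arise from contacts with RNA polymerase II, other nuclear partners or other trimers.

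F363A removes an aromatic residue from the cap pocket and could also disturb the domain's folding or the trimer's conformation, weakening those other contacts. Such a mutant would still assemble, fail to bind m7GTP-Sepharose and recover faster. Every planned control would pass, yet an inhibitor occupying the intact pocket might leave mobility unchanged.

The imaging should proceed with one addition before the budget is committed: treat wild-type and F363A cells with a saturating concentration of a known cell-active cap-binding inhibitor, such as pimodivir, alongside vehicle. Fund the assay only if the compound clearly shifts wild-type recovery while leaving the mutant essentially unchanged. It remains uncertain whether the mutation has these wider effects, but confidence is high that faster mutant recovery alone would be an unsafe basis for funding.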